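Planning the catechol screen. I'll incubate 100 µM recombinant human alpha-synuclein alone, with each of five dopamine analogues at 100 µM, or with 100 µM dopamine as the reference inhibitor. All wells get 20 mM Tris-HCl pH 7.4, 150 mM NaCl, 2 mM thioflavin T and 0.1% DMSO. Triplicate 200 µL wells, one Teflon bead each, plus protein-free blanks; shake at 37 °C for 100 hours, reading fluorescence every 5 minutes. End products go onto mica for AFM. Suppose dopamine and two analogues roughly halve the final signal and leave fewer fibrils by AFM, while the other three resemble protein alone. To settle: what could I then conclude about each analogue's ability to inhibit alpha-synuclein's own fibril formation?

The number I keep returning to is 2 mM thioflavin T, roughly a hundred times the usual reporter concentration and a twentyfold excess over both protein and test compound. This aromatic cation can associate with alpha-synuclein's acidic tail, bind and stabilise fibrils, and plausibly interact with catechols or their oxidation products. Even a weak site with a dissociation constant of 1 mM would be about two-thirds occupied. The dye is therefore likely to alter assembly, and it could mask or modify an analogue's action. Having it in every well doesn't cancel this, because competition would differ between compounds.

The dye will also absorb most of the excitation light, while oxidised catechols can quench fluorescence enough to mimic a twofold inhibition. Protein-free blanks won't correct that. Fewer fibrils by AFM argues against a purely optical effect, but those fibrils also grew in 2 mM dye, so AFM cannot tell you how the protein behaves without it.

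You could conclude that dopamine and two analogues appear to reduce fibril formation in the presence of excess thioflavin T. Those two are reasonable candidates, but their potency against alpha-synuclein alone would be unknown, and you could not call the other three inactive. I would run all six compounds without dye, then read withdrawn aliquots in about 10 to 20 µM thioflavin T. Use those dye-free incubations for AFM and for measuring soluble versus pelleted protein. Protein-only wells at zero, 20 µM and 2 mM dye would show how far the original conditions shift assembly.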